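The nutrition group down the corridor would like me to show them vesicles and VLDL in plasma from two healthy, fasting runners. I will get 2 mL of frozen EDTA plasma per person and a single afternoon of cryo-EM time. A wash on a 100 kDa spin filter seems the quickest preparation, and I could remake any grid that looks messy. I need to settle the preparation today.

I could waste the afternoon remaking sound grids. After that wash, human plasma is highly granular, with VLDL visible and LDL indistinct. I have only slim, by-eye evidence for this, but I won't reject a grid for that look alone.

Size exclusion chromatography clears the background, so I'll use it. For each runner, I'll load 0.5 mL on a 35 nm qEVoriginal Gen 2 column in DPBS, let 2.9 mL through, collect four 0.4 mL fractions and image the second for vesicles and VLDL.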